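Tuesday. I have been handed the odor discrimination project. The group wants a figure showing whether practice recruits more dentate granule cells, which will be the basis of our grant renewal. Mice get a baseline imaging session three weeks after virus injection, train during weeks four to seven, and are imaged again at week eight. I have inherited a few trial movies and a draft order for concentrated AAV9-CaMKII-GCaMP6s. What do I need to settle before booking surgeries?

The figure depends on added activity being due to practice, so I have to ask what else changes by week eight. The indicator is a candidate. Strongly expressed GCaMP6s makes granule cells more excitable and can trigger generalized seizures, mostly around weeks 6–8. I could get a convincing recruitment curve without any learning.

So I am changing the order to GCaMP6f, which is far less prone to this. I will lose some small transients, and I accept that. jGCaMP8s would be no escape, since it appears worse, and I cannot count on another promoter either.

Dose comes next. I will carry implanted mice at several dilutions through week eight and use the most dilute one I can image. Support for GCaMP6f is still slim, so these mice and GFP controls get a day or two of EEG, EMG and video every week.

Finally, I need untrained mice imaged at matching times after injection. Recruitment counts only insofar as it exceeds theirs. Any mouse that seizes gets reported and analyzed on its own.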